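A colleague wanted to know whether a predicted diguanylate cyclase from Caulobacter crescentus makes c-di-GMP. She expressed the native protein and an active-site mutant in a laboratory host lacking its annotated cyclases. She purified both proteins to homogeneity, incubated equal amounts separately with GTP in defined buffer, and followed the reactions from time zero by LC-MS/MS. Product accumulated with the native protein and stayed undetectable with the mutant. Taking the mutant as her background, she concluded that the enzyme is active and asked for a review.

An inactive variant can give a misleading background when c-di-GMP is measured in living cells. A strain stripped of annotated cyclases may keep working sources, including pseudogenes with a catalytic domain beyond a premature stop. Expressing dead enzyme can then suppress a substantial pool to below detection. Findings on this vary between laboratories, so anyone measuring cellular levels should check their strain with an empty vector.

Her measurements, however, come from purified protein in defined buffer. The host served only to make that protein. The mutant reaction contains no other cyclase to inhibit, no phosphodiesterase to stimulate and no cellular pool to lose. It is an appropriate negative control, and accumulation over time in the native reaction shows synthesis that depends on the active site.

Her conclusion stands, and it requires neither an empty-vector culture nor a pseudogene search. She should calculate the rate from the linear part of the time course, divide by the amount of enzyme, and report the mutant as below the stated detection limit.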